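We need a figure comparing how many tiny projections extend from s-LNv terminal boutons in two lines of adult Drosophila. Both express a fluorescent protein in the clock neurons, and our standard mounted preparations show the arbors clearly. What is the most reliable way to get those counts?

Most people would fix, stain and zoom in. Unfortunately, fixation strips these boutons of their numerous thin filopodia while sparing the arbor's outline, so counts come out low and your lines may seem identical.

Use unfixed brains instead. Dissect them individually in saline, immobilise each on poly-lysine glass, and image the protein's own fluorescence straight away. Allow about 15 minutes initially, and shorten that if axons begin beading. Count filopodia per bouton blind. Keep circadian time, reporter dosage and temperature equal, because membrane-targeted labels and temperature may themselves reshape terminals.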